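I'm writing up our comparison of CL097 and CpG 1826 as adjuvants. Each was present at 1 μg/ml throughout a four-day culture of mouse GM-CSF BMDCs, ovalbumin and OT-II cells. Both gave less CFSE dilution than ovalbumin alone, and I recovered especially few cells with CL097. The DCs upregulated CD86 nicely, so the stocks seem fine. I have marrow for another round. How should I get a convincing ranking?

Your activated DCs are probably stopping the T cells with nitric oxide and prostaglandin E2. Spend the new marrow on blocking both. An NO synthase inhibitor on its own would leave the prostaglandin working and give you much the same disappointing plate.

1. Put 1×10^5 BMDCs and 5×10^5 CFSE-stained OT-II cells into each well of 48-well plates. Compare vehicle, CL097 and CpG at zero and 25 μg/ml ovalbumin. The zero wells will tell you whether CL097 causes death independently of antigen.
2. Make four copies of that layout. At the outset, give one solvent, one 40 μM L-NMMA, one 10 μM indomethacin to block cyclooxygenase, and one both. The drugs act synergistically, so the last copy is essential.
3. Run 0.1 μM cognate peptide without drugs alongside. It may preserve enough division to show which agonist suppresses more.
4. Harvest on day four for CFSE, absolute live counts and percentage of dead CD4 cells. Save the medium for Griess nitrite and for PGE2 and IFN-γ ELISAs. Should division stay low, titrate against whichever mediator remains.
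5. Within each copy, divide the agonist result by the ovalbumin-only result. Using the solvent control throughout would credit your agonists with the drugs' effect on baseline.

Show rescued stimulation and uninhibited suppression side by side. If CL097 leads with both drugs but produces more nitrite, PGE2 and suppression without them, CpG could well be the better adjuvant. That relationship is neither well established nor known to be causal.

To test it, keep 5×10^3 T cells with 1×10^5 BMDCs for a fortnight, replacing medium as needed. Add a known number of congenic cells at harvest and multiply it by the OT-II to reference event ratio. Base your final claim on expansion in mice at about day eleven, without inhibitors.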